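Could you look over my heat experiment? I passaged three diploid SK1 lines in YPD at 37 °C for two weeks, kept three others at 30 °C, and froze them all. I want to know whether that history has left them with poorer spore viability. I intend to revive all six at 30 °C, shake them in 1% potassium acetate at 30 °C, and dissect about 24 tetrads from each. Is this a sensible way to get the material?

Yes, go ahead with the flasks. Liquid acetate can nearly fail when cells must sporulate close to their upper temperature limit, as SK1 would at 37 °C, and I would then use acetate agar. Your lines met that heat only during earlier growth. They will enter meiosis at 30 °C, where SK1 sporulates well in liquid. Give all six the same pregrowth, aeration and incubation time, check for four-spored asci, and dissect as intended. Then compare the fraction of spores forming colonies, treating each line as one replicate.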